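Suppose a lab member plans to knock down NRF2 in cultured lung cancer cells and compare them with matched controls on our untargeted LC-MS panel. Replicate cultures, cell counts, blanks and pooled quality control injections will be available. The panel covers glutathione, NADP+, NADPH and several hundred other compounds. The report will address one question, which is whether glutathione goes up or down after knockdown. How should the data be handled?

The reliability of an untargeted direction depends on the metabolite. For the NADP pool, a panel can show a rise where a calibrated, targeted assay shows a fall, despite replicates and matched controls. That is known from a single case, in lung cancer cells with NRF2 knocked down, and the cause is unknown. In those same cells, however, the untargeted direction for glutathione holds up. Because this report concerns glutathione alone, the ordinary analysis applies.

1. Confirm the identity of the glutathione peak against the library's mass, retention time and fragmentation spectrum. State which form is being reported, because reduced glutathione and its disulfide give separate signals.

2. Inspect the blanks and pooled injections using the usual acceptance criteria. Background or instrument drift could otherwise be mistaken for a difference between groups.

3. Divide each peak area by the corresponding cell number. Knockdown may alter growth, and a dish with fewer cells can give less signal without any change in the amount per cell.

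4. Calculate the ratio of the knockdown mean to the control mean, with a confidence interval. Treat each independent culture as one replicate, since repeat injections reflect only analytical variation.

5. Describe the result as a relative change. Peak areas without calibration do not give concentrations, and the question does not require them.

6. Keep the conclusion to glutathione. A later claim about the NADP direction would need fresh cultures, rapid quenching, cold extraction and calibrated measurement of NADP+ and NADPH per cell. The mere presence of those compounds in the table creates no such need, because nothing in this report depends on them.

7. Report the glutathione direction straight from the panel, with its uncertainty, or report no clear change if the interval includes a ratio of one. Do not schedule new cultures or a targeted assay for this question.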